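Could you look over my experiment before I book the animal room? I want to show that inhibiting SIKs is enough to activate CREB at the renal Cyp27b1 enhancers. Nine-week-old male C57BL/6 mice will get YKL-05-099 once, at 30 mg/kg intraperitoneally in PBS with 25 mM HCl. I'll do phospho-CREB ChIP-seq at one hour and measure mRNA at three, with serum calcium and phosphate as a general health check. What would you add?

Your one-hour harvest falls just when YKL-05-099 has raised serum parathyroid hormone (PTH). PTH activates protein kinase A, which phosphorylates CREB, so the severalfold increase you can expect is likely the hormone's doing. Your blood panel could miss this, as calcium and phosphate can remain normal while PTH climbs.

1. Make SK-124 your main inhibitor, at 40 mg/kg intraperitoneally in 15% hydroxypropyl-β-cyclodextrin. It brings the coactivator CRTC2 to these enhancers without raising PTH or phospho-CREB. Retain YKL-05-099, add a PTH group, and match a vehicle to each.
2. Measure PTH yourself, because laboratories have had differing results. Sample drug and vehicle groups at 0.5, 1 and 3 hours and whenever you harvest. Flat values make this confound unlikely. A vehicle rise means changing formulation or handling, and a drug-only rise means using blockade or another inhibitor.
3. Assay FGF23 too, since both inhibitors raise it and it suppresses Cyp27b1.
4. Keep your harvest times for the inhibitors, and expect a third to half of PTH's mRNA response. Take chromatin from the PTH group at 30 minutes, because an hour is too late for its phospho-CREB rise.
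5. Immunoprecipitate CRTC2 to track SIK inhibition, using phospho-CREB to track upstream signaling. Divide each treatment's normalized read density by its vehicle's, and check raw counts for low baselines that inflate the ratio.
6. Read changes seen with both inhibitors as probably on-target, if possibly indirect. Those seen only with YKL-05-099 and PTH are probably PTH-driven, but the drugs also differ in selectivity, dose and vehicle, so proving it takes blocking the hormone or its receptor.

Build your claim on what SK-124 does while PTH is flat, and make CRTC2 recruitment your primary endpoint.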